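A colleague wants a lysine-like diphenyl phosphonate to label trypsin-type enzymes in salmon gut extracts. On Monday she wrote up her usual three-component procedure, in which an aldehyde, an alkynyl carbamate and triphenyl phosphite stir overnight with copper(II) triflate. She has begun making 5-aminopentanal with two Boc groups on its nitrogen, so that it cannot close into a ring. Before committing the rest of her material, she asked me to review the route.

She should change the aldehyde. The second Boc prevents cyclisation, but the condensation then yields 5% or less, possibly because the Lewis acid removes one Boc. With 5-azidopentanal she can expect roughly 60–70%, even using her alkynyl carbamate. Copper(II) triflate in dichloromethane, for 16 hours at room temperature without added reductants, suits her phosphite. She should then free the amine with polymer-supported triphenylphosphine in THF, with water for hydrolysis, over about 72 hours. The precedent is limited and small azides can explode, so she should begin with a small, shielded batch and never distil the aldehyde.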